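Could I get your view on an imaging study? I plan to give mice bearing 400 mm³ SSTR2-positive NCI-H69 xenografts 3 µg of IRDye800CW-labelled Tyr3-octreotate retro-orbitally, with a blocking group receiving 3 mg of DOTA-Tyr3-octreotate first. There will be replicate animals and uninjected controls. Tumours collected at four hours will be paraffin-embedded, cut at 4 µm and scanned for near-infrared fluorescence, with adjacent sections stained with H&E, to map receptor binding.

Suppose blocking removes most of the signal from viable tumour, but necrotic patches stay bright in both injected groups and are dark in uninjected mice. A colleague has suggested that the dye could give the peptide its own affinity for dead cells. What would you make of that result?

The way this study could mislead you is at the last step, where fluorescence is read as receptor binding. Uninjected mice show that the signal comes from the injection, and blocking shows which part is saturable, but neither reveals what holds the label in necrotic tissue.

Your colleague's mechanism is a credible one. IRDye800CW is a large, charged cyanine, comparable in mass to the peptide, and dyes of this class can bind intracellular proteins exposed when membranes fail. Unlabelled DOTA-Tyr3-octreotate would not compete for those sites. Because dead cells offer abundant protein, even weak binding could rival the receptor signal, so the effect could easily be large enough here.

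The alternative is that tracer simply enters poorly drained necrotic tissue and clears slowly. That may contribute at four hours. However, free peptide should be substantially washed out during fixation and paraffin processing, so persistent bright patches favour binding, although formalin could fix some trapped tracer in place. Failure of the blocker to reach surviving receptors is much less likely. It is a similarly small molecule, given first at more than a thousandfold molar excess, and it evidently worked in viable tumour.

I would therefore read the blockable signal in viable tumour as SSTR2-mediated uptake, and the necrotic signal as receptor-independent retention, most probably driven by the dye. Total fluorescence would give you a false receptor map and understate blocking, so use the H&E sections to quantify viable and necrotic regions separately, supported by SSTR2 immunostaining. To establish the dye's role, compare the tracer with an IRDye800CW-labelled non-binding peptide and with radiolabelled, dye-free DOTA-Tyr3-octreotate, using frozen sections throughout. If both dye conjugates accumulate in necrosis while the dye-free peptide favours viable tumour, your colleague is right.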